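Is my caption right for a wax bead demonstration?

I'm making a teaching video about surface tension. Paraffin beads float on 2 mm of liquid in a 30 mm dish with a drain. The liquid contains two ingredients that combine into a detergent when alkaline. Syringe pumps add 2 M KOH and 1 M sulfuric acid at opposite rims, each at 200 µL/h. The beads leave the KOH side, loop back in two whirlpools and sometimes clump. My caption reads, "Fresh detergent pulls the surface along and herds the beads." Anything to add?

Best answer: That caption makes two claims, and each needs its own evidence. Strong acid and alkali can set up twin whirlpools even when no detergent is made.

Begin with some arithmetic, calling depth h, width L, viscosity μ and pump rate Q. The pumps give Q/(hL), about 1 µm/s. Your feeds differ in density by around 30 kg/m³, so buoyancy, Δρgh³/(48μL), could exceed 1 mm/s before mixing. Surface tension gives Δγh/(4μL), but a Δγ taken from separate beakers may greatly overstate what exists in the dish. You might expect buoyancy to draw the surface toward the denser KOH. With a round dish, a drain and two heavy feeds, that simple prediction is unreliable.

Now film these versions at the same fill height and pump setting. Most importantly, leave out the first ingredient, then the second, with acid and alkali still running. Next, swap the syringes to see whether the pattern moves with the liquids. Finally, replace each feed with water, and then both. Calmer water runs would not vindicate the detergent, since you have removed the density difference along with the reaction.

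For each clip, run particle image velocimetry and average about two minutes. Separately, mark where clumps appear and break up. Whirlpools that outlast both omissions don't need your detergent, although a speed change could mean it contributes. Credit it with herding only if clumping depends on having both ingredients, especially as wax beads can clump by capillary attraction.

Don't substitute "buoyancy" in the caption yet. Heat from neutralisation and salt gradients are still possible causes. Bring the bath and both feeds to one density, or reverse the contrast, with a compatible additive that hardly affects surface tension. Buoyant whirlpools should slow or turn around.

For a simpler video, try a single drop of alkali, whose brief surge really can be detergent-driven.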